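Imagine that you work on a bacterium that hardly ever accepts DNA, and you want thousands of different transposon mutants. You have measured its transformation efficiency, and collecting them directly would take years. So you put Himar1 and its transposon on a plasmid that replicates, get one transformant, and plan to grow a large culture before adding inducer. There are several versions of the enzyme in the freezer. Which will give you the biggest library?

Every insertion you get at induction comes from a cell that kept a working donor until that day. And switches leak. While your culture grows, stray transposase can cut up the plasmid or drop the transposon into an essential gene. Lose a tenth of the cells each generation, and after thirty generations you have about four percent of the expected yield. That is why choosing on activity alone can leave you with nothing.

So take the liveliest enzyme your host will put up with for the whole job. For a quick expansion on a temperature-sensitive plasmid, begin with C9, the Q131R and E137K double mutant. In Chlamydia, or wherever C9 transformants never appear or fade away, begin with E137K alone, and control it twice, with an inducible promoter and a riboswitch. You can induce more cells later, provided they are alive.

We don't know why hosts differ, and early transposition is an inferred explanation. Check yours by passaging it under selection, next to empty vector, for at least as long as production will take.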